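A vaccine analyst would naturally assume that a preservative is a bystander in a potency test. However, thimerosal lowers the signal in a competitive antibody assay, possibly by harming the antibody or plate coating. Since less signal there means more antigen, potency can be overstated.

A marine chemist might likewise expect combined extracts to give stronger readings. Instead, negatively charged surfactants from one extract conceal positively charged ones from another, probably by forming pairs that the measuring dye cannot bind. Both signals depend on what accompanies the target.

**Exercise**

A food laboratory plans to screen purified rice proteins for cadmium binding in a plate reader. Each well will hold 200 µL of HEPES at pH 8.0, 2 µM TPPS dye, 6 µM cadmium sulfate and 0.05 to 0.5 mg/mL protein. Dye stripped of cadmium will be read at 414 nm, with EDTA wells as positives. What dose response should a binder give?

**Solution**

Raising the dose also raises anything in the sample that opposes detection, while the controls remain untouched. The protein here is both the target and the counterpart of thimerosal or the masking surfactant, so the two cannot be kept apart. Suspect a weak, flat or even falling response, easily misread as no binding.

Proteins can bind released TPPS and displace its peak to longer wavelengths, erasing the gain at 414 nm. Including 0.1% SDS counters this, although rice proteins need their own check. Scan cadmium-free dye with and without 0.5 mg/mL protein, each with and without SDS. Starting at 0.1%, choose the lowest SDS concentration that keeps the peak at 414 nm, and use it in every well.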